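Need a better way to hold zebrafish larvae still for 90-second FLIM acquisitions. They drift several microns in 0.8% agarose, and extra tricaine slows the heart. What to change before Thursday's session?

I'd go to 1.5% low-melting-point agarose and keep tricaine at your usual dose, typically 0.016%. At 0.8% the gel is soft enough to let larvae settle and slide.

1. Hold the melted agarose at about 37 °C, add tricaine, and let it cool to just above setting before adding the larva. Transfer very little water, since carryover dilutes the gel.
2. Use a clean, dry glass-bottomed dish and position the larva close to the surface facing the objective. Spread agarose to the edge of the well so the whole plug can't slide.
3. Let it set for 10 minutes, then gently cover it with E3 containing tricaine buffered to about pH 7.
4. Give the dish 15 minutes on the stage at 28 °C, with prewarmed medium, to let thermal drift settle.
5. Save the acquisition as 15 to 18 frames of 5 to 6 seconds. Register the intensity images, apply those shifts to every time bin, and sum before fitting. This corrects sideways drift, though not focus changes.

Before Thursday, mount a spare larva with fluorescent beads in the gel and a few dried onto the glass. If only the larva moves, try 2% agarose. If the gel beads move with it, anchor the plug with a slice harp or mesh. If the beads on the glass move too, check the dish clamp, stage and temperature.

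If you see twitches rather than smooth drift, alpha-bungarotoxin gives paralysis while largely sparing the heartbeat. Injection is more reliable than bathing, but it needs to be on your animal protocol and provides no anaesthesia. For Thursday, the easier fallback is a 30 to 45 second acquisition with more spatial binning.

Count the heart rate before and after imaging, and keep tricaine exposure consistent between groups, since anaesthesia can affect metabolic readouts.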